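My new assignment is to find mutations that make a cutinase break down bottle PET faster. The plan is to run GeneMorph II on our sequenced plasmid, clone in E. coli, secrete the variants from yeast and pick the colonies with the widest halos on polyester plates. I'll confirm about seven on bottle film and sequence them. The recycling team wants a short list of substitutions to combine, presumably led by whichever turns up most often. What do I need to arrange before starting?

Above all, I need a sample of the library as it stands before I choose anything. Seven out of seven would look convincing, especially if the clones differed everywhere else. But a library like this can already carry one mutation in most of its members, and that mutation may contribute next to nothing. For a neutral change at starting frequency f, the chance of being in all k independent winners is f^k. With f at 0.9 and seven winners, that's nearly a coin toss. Our plasmid's sequence doesn't tell me f.

So I'll bank an aliquot of the same yeast transformants that I spread on the polyester plates. From it I'll grow colonies on ordinary plasmid-selective medium, where halos can't sway my picking, and sequence about four at random.

Four is enough to expose something dominant. Detection goes as 1 − (1 − f)^n for n clones, which gives 94% at a frequency of one half and 59% at one fifth. If the winners' shared substitution is missing from all four, I'll keep it as a candidate, but I'll sequence more before telling the team it was enriched.

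If the random clones have it too, it's probably background, and my attention goes first to the substitutions that vary among winners. Some will just be along for the ride. Different substitutions bunched in one region with similar chemistry, such as several that each remove a negative charge, would be a sensible place to start.

I also need to book time for rebuilding. Every change I might credit, the shared one included, goes singly into the sequence-verified cutinase and is assayed on film beside that parent. If an unshared change shows no gain, I'll add it to a parent bearing the shared substitution and compare those two, in case it depends on that background.

The recycling team will get the substitutions that beat their matching parent, each listed with the background it worked in.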